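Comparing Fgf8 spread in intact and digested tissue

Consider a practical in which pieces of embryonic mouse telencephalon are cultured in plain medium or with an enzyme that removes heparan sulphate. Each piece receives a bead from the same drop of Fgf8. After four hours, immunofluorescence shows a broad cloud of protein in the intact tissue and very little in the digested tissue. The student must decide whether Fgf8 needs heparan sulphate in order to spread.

It is tempting to mask the beads and compare the clouds, but this assumes that equally loaded beads stay equal. In stripped tissue, a bead may lose about half its signal within hours, and a gradient that starts stronger than normal can almost disappear.

Therefore, fix both groups in parallel at one, two and four hours. Measure a thin band just inside every bead's outer edge, adding a shorter exposure common to all groups if it saturates. Measure tissue separately in 10 µm rings out to about 200 µm. Subtract blank-bead background from both, and scale to one shared reference.

Compare the beads first, using a two-way ANOVA on treatment and time with confidence intervals. Where they match, differences in profile area and decay slope describe the tissue. Where they diverge, report depletion and rely on earlier, matched times. Dividing by final bead signal is not a validated remedy, because the cloud also contains protein released earlier.

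Evidence for this timing is limited, so let your own bead measurements set the usable window.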